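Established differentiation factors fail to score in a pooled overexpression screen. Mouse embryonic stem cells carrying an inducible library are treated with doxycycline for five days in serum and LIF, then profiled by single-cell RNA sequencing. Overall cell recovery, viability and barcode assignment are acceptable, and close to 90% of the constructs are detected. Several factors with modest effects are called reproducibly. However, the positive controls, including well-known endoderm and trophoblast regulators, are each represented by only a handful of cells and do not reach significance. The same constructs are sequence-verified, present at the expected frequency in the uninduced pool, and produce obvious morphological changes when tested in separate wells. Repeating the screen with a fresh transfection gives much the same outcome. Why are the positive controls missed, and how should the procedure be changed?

The positive controls are most likely missed because they work, and the harvest comes too late. Potent factors reshape the transcriptome within 12 to 24 hours, even in serum and LIF. Their cells then divide slowly or die, while their neighbours double roughly every 12 to 16 hours. After five days, too few remain to test, although the constructs still count as detected, and the survivors may be weak expressers. Modest factors keep their cells and therefore score.

Selective loss during preparation is the next candidate, because adherent endoderm and large trophoblast cells can resist dissociation or be removed by strainers and sorting gates. Less often, they are sequenced but discarded by doublet or count filters. Neither would noticeably affect overall recovery.

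To locate the loss, first look for the control barcodes among cells rejected during analysis. Then sequence barcodes from genomic DNA at days 0, 1, 2, 3 and 5, with and without doxycycline, comparing whole wells lysed in place with the final suspension. A decline in whole wells indicates competition or death, whereas loss only from the suspension calls for longer dissociation and wider gates.

The revised screen should be harvested at about 24 hours, without passaging after induction, and aim for 100 to 200 cells per construct. Even three days can lose strong hits, since one lost doubling daily leaves an eighth of their share. Induction speed varies, so first check markers in the positive controls at 12, 24, 48 and 72 hours and choose the earliest clear response. A second harvest near 72 hours can add slower factors. Barcode depletion should be scored alongside expression, since it flags other strong factors that were missed. Early profiles show only incipient programmes, so if later fates matter, depleted constructs can be grown separately in lineage-supporting medium and pooled just before capture.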